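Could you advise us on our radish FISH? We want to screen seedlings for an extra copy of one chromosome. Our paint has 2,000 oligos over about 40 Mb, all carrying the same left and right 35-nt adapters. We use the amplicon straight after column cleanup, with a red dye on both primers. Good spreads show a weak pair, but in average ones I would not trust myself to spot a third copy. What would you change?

Weak images like these arise when widely spaced probe strands carry just one dye apiece. Their adapters can recruit more dye through secondary oligos. Since both strands of your amplicon settle on the chromosome, four adapter sequences are available: left, right and the reverse complement of each. Buying only a left and a right secondary would miss half of them.

Order all four, shortened to 33 nt by removing the two bases at the genomic side, with your red dye at both ends. Don't be put off by their ability to anneal to one another. You should still gain brightness, particularly where oligos are scarce, because the possible load rises to five dyes per strand from three with two secondaries.

Keep your probe preparation. Add roughly 1 µL of it and 1 µL of a 10 µM secondary premix to your formamide, SSC and dextran sulfate mix, making 18–20 µL. Denature together, hybridize to denatured slides overnight at 37°C, and wash normally.

Radish needs its own validation, so compare zero, two and four secondaries at matched exposure before screening.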